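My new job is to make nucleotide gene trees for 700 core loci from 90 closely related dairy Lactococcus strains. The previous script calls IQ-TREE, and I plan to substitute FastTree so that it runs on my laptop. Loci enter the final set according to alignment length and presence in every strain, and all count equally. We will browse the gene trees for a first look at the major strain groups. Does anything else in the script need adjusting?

I would worry about this swap if an IQ-TREE support cutoff chose the loci. With nucleotide data from close relatives, FastTree can give much higher mean supports and let nearly everything through such a filter.

Here, though, length and presence decide which loci stay, and nothing is weighted by support. Higher values couldn't change the final set, so I have no cutoff to recalibrate and no reason to score a sample twice. FastTree is reasonable for a first look at major groups. I'll make the substitution and leave the selection rules alone.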